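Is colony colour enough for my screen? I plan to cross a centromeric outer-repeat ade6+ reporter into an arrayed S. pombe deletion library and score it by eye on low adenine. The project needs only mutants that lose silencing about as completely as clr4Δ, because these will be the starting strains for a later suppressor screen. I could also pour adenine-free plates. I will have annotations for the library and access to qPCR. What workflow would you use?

Yes, shortlist by colour. Growth without adenine has an advantage when a screen is after partial defects, because intermediate growth is richer in known silencing genes than intermediate colour. You want only severe defects, and the two readouts find those about equally well.

1. Cross in the reporter and pin four colonies per strain. Five days at 32°C on selective PMG agar, followed by two days at 4°C, is a workable schedule. Use low adenine so that colour develops.

2. Include wild type and clr4Δ. A mild mutant such as sir2Δ is useful too, as it shows what a partial defect looks like on your plates. Check that it separates from wild type.

3. Score colour in four classes, with 1 for strong derepression and 4 for wild type. Take class 1, the colonies resembling clr4Δ. There is no need to collect the pink ones for your purpose.

4. Divide the number of known silencing genes by the number of strains in each class, and check that the known severe mutants fall in class 1.

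5. Measure native centromeric transcripts by RT-qPCR, with wild type and clr4Δ alongside. A white colony reports on the inserted gene, whereas your later work needs strong derepression of the repeats themselves.

6. Retest strains that are negative by RT-qPCR with ura4+ at the same site, to identify effects specific to ade6+. Occasionally a mutant derepresses both reporters and leaves the native repeats silent, so the second reporter cannot replace the RNA measurement.

7. Verify the deletions by PCR, both in your hits and in any known severe mutants that you missed. Some library strains still carry the supposedly deleted gene.

8. Remake each new hit as an independent deletion before building a suppressor screen on it.

Go ahead with the low-adenine plates and pick the whitest class.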